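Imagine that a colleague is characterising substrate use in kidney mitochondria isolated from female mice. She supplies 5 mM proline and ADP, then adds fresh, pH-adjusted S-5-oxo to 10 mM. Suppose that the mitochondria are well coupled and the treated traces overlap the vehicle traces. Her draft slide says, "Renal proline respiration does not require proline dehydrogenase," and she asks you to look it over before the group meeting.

The slide would dismiss the very enzyme that supports this respiration. Mouse kidney mitochondria oxidise proline through proline dehydrogenase, yet show no detectable response to S-5-oxo at her concentrations. The same treatment does inhibit liver mitochondria, and the difference remains unexplained. Good coupling and careful stock preparation do not supply what her argument lacks, which is evidence that the enzyme was blocked.

Her next experiment should use tetrahydro-2-furoic acid (THFA), an effective inhibitor in both tissues. She should build a dose-response curve up to 10 mM against vehicle, at 37 °C with 2 mM ADP and 5 mM proline as the only substrate. A separate chamber on succinate alone will flag broader effects on respiration.

If those traces overlap too, she should compare enzyme activity with and without THFA. At 10 mM it should remove most activity, but she needs almost complete blockade under her own conditions to interpret a negative result. For now, she should delete the claim and list the THFA experiment as her next step.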